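When is a filter too strict? In single-cell sequencing, a deletion is sometimes accepted only if every read from that chromosome copy shows it. Because misaligned reads can look intact, many genuine deletions fail a test intended to remove artefacts.

In hunts for temperature-sensitive mutations, gene-destroying variants are often dropped because they should matter at any temperature. But some proteins are needed only in the heat, so the cause can be dropped too. Both filters demand something that true cases can lack.

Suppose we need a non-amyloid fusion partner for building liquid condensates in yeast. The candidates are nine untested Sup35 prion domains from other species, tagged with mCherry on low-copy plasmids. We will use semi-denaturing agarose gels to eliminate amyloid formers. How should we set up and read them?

Here too, one test classifies unknowns, and a narrow definition would miss the atypical ones. Demanding a smear that collapses on boiling, like demanding unanimous reads, would lose positives. We could then adopt a very stable amyloid as our liquid partner.

Unfamiliar domains can form amyloid that partly survives boiling or migrates only after it, although how often is unknown.

1. Clear lysates at 1,600 g for 10 minutes.
2. Split each in 1% SDS and 50 mM DTT. Boil one half for 7 minutes, leaving the other unheated.
3. Run both, confirming that a heat-sensitive amyloid control collapses.
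4. Treat a polymer smear in either lane as evidence of amyloid. Advance only candidates showing monomer alone in both.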